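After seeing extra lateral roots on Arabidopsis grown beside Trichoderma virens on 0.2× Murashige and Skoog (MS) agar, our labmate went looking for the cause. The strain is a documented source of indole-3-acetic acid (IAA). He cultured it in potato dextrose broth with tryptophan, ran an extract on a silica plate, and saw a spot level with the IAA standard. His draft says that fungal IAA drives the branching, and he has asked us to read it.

The draft overreaches. A producer can stimulate branching on dilute MS while yielding no detectable IAA in that medium, even with ample tryptophan. He should grow it in liquid 0.2× MS beside the broth, each with and without 10 mM tryptophan. Other metabolites co-migrate with IAA, so a spot must also match the standard's colour after van Urk and Salkowski staining and strengthen with tryptophan. He should then test each extract on DR5::GUS auxin reporter seedlings. If only broth is positive, his explanation is unsupported, although trace or root-induced production remains possible.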